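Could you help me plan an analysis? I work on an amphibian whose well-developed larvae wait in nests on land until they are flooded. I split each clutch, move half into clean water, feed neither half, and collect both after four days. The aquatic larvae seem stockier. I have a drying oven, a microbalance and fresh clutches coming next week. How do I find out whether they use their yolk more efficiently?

Most people would start by dividing dry tissue gained by dry yolk lost over the four days. That assumes fasting, yet larvae in apparently clean water can fill their guts with biofilm or debris within two days. If swallowed material supplies a fraction f of the gain, efficiency is inflated by 1/(1 − f), so a one-fifth contribution would make it a quarter too high.

Build your plan around looking inside the animals. Sample at the split, then at matched ages, starting within the first day. Photograph each belly under a dissecting microscope, opening it if opaque. Record yolk, foreign matter and feces separately, comparing aquatic larvae with their nest siblings.

Calculate your ratio by clutch and treatment, using only samples that precede ingestion and excluding gut contents from both masses. Cleaning out later specimens cannot remove tissue already built from food. To extend the window, try rinsed larvae, filtered water and frequent container changes, then inspect again.

This precaution rests on limited, qualitative evidence, so let your own dissections show whether your species swallows anything.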